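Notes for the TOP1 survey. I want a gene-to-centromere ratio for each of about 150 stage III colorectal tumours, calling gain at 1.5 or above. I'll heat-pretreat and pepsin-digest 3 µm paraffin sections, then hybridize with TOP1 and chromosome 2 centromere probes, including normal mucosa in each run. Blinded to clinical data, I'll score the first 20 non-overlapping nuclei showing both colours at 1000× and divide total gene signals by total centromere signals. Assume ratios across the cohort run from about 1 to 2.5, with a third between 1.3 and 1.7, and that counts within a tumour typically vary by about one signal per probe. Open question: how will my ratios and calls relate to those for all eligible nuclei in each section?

The first 20 eligible nuclei should give a nearly unbiased estimate if the area is representative. The question is whether sampling noise is small compared with each tumour's distance from 1.5.

With a standard deviation of about one signal, each probe's mean has a standard error of 1/√20, or 0.22. Taking roughly two centromere and three gene signals per nucleus, the ratio has a standard error of about 0.2. Correlation between the two counts would reduce this, while lower centromere counts in thin sections would increase it. A tumour truly at 1.5 could therefore read anywhere from about 1.1 to 1.9.

That would matter little if few tumours lay near the cut-off, but about 50 lie within one standard error of it. A tumour at 1.4 or 1.6 will be miscalled roughly 30% of the time, and one at 1.3 or 1.7 roughly 15%. Blinding and normal mucosa cannot reduce this noise, and regional heterogeneity would add to it.

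Scoring 60 nuclei lowers the error to about 0.12, and 100 lowers it to about 0.09. I should extend to 60 to 100 nuclei across several fields whenever the first ratio is between about 1.1 and 1.9, and flag those remaining close to 1.5 as equivocal.

As planned, my ratios will track the whole-section values broadly, but roughly 20 of the 150 calls will disagree, in both directions and mostly among borderline tumours.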